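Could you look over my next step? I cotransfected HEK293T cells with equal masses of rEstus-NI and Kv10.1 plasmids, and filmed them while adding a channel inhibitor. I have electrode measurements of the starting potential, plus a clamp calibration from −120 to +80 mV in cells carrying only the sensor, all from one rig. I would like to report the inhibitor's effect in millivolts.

Use the calibration you have. A partner channel is a concern when it changes the sensor itself, as overexpressed Kir2.1 does: it shrinks the response of ASAP-type indicators and shifts their midpoint positive, even without conducting. Your channel is Kv10.1, and Kv10 does not interfere with rEstus-NI in this way, so you need no replacement channel or sensor.

Correct the movies for background and bleaching, anchor baseline fluorescence to the measured starting potential, and convert the changes through your curve. Include the usual vehicle and compound fluorescence controls.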